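How much can a strain change before I get round to examining it? I've been reading about heat-sensitive yeast that seem to be rescued by deleting a second gene. Some have really regained their unstable protein, possibly because a compensating mutant overtook the sickly culture. Rebuilt strains face the same pressure and can mislead together.

Plasmids carrying a bacterial defence system against phage can likewise emerge from a cloning strain with inactivating mutations. Perhaps the working system hurts that host, so only cells with broken copies form colonies. In both cases, growth seems to choose what gets examined.

Now for my own job.

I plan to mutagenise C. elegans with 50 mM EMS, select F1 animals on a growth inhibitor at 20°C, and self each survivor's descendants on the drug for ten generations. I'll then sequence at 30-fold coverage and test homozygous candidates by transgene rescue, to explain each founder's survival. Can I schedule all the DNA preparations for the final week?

I too have a long stretch of competition between the individual I care about and the sample. Anything that costs offspring will dwindle along the way. Selfing is my equivalent of growing the yeast or the transformants, except that I risk losing an original mutation where they gain a new one. No scrutiny of the final stock would recover it.

What could go missing? An F1 can survive by being heterozygous for two recessive loss-of-function mutations in one pathway. If one suffices when homozygous, the drug can fix it, while a partner in an essential gene will probably be purged. With nothing maintaining it, carriers fall to about 0.2% in ten generations. I'd report one gene where the founder needed two. The evidence is thin, but early samples are cheap.

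So collection moves to the start. I'll freeze each founder's first descendants, sequence that unbackcrossed stock beside the parent, and keep heterozygous calls, even well below an allele fraction of 0.5. That holds even if the late line breeds true and one gene rescues it. The final weeks go to recreating the leading allele and, if its heterozygotes fail selection, comparing double and single heterozygotes at the original dose.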